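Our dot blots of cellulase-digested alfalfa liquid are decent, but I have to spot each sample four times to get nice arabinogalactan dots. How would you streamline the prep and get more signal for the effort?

I'd concentrate the liquid and spot it once. Freeze-dry or vacuum-concentrate 200 µl, redissolve it in 40 to 50 µl and spot 1 µl, which delivers about as much as four applications. You can dry a whole batch unattended.

1. Check any heat stop first, especially if the alfalfa isn't pretreated. Brief boiling can remove much of the soluble arabinogalactan signal from raw grasses, probably by precipitating protein-linked glycans. Alfalfa may differ, so compare a boiled portion with one chilled and spun cold. If the unheated one is stronger, skip the heat and store the liquid frozen, since the cellulase remains active. That might make concentrating unnecessary.

2. Try digesting in half the volume, provided the slurry still mixes. Keep the buffer around 20 mM if the pH holds, because concentrated salts and sugars make dots spread.

3. Get more from detection by incubating the primary overnight at 4 °C, starting near 1:10 for hybridoma supernatant. Chemiluminescence should help if you currently use a colour substrate.

4. Let the nitrocellulose dry for at least an hour before blocking, so less washes off.

If the concentrates turn syrupy, use a 10 kDa spin filter, which lets glucose and salts through. For many samples, a vacuum manifold loads 50 to 100 µl at once, though arabinogalactan retention needs checking.

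Compare twofold dilutions against your current four-spot prep on one membrane. Include an enzyme-only spot, since you'll be concentrating the cellulase preparation too.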